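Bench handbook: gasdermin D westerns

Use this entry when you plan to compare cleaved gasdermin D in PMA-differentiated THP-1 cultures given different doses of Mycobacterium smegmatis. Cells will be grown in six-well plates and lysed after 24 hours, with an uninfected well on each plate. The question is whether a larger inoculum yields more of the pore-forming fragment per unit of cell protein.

1. Treat spare differentiated cells with LPS (100 ng/mL, 4 hours), then nigericin (20 µM, 30 minutes), to generate the canonical fragment.
2. Load this beside your samples on every 12% Bis-Tris gel. Infection gives two bands at 30–32 kDa, and switching antibodies won't distinguish them because both are GSDMD.
3. Quantify only the co-migrating band as the fragment, because only the upper of the pair matches.
4. Record the lower as unassigned, since its origin and activity are unresolved, and note whether adding it changes the dose trend.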